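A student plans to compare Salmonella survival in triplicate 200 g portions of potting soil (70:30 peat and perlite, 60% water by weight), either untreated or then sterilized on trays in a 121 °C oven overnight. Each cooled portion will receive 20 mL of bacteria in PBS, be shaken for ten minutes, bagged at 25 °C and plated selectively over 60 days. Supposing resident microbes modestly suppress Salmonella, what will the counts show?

The comparison requires the soils to differ mainly in their living microbes, but a night on trays in a 121 °C oven will also remove essentially all the water. Each 200 g portion starts with 120 g of water and 80 g of solids. After inoculation, untreated soil holds 140 g of water in 220 g, or about 64%, while sterilized soil holds only 20 g in 100 g, or 20%.

That is a sevenfold difference in water per gram of solids. Dried peat also rewets poorly and binds much of that small amount tightly, so shaking will not restore comparable conditions. The resulting desiccation stress is likely to outweigh a modest benefit from removing competitors, and injured cells may also recover poorly on selective agar.

Counts will therefore probably fall faster in the sterilized soil, misleadingly suggesting that resident microbes help Salmonella survive. Its nominal starting count per gram will be about 2.2 times higher simply because the portion weighs less. The student should weigh each portion after heating, replace the roughly 120 g lost with sterile water, let it equilibrate before inoculation, and report counts per gram of dry soil.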